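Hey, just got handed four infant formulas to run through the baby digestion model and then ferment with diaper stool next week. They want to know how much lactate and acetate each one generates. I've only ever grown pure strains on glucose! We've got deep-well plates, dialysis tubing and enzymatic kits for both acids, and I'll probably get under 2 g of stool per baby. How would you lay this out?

I would digest each formula once, freeze aliquots, and test all four against each baby's stool separately in 1 mL cultures. Aim for at least three babies, ideally five or six, with similar ages and feeding and no recent antibiotics. One gram each is enough.

Prepare the formulas as labeled and digest them alongside a water control. If your model has no set protocol, use 37°C with an hour of pepsin and gastric lipase at pH 5.3, then an hour of pancreatin and bile at pH 6.6. Heat to stop the enzymes and dialyze cold for about 24 hours with several water changes. Dialysis matters because lactose that a baby would mostly absorb will otherwise dominate your results. It also removes GOS, short FOS and milk oligosaccharides, so check the labels and add those back in proportion. Standard tubing loses them, and even tight membranes separate them poorly from lactose.

Use seven treatments: four formulas, the water digest, medium alone and a GOS positive control. Triplicates at 0, 6 and 24 hours make 63 wells per baby, with a separate plate for each time. Each well gets 0.7 mL of buffered, low-carbohydrate fermentation medium, 0.2 mL of digest representing equal formula volumes, and 0.1 mL of 10% stool slurry in reduced PBS. Concentrate the medium to allow for dilution, and add uninoculated digest wells too.

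Collect stool on a diaper liner, avoid creams, and inoculate within about two hours. Work and incubate anaerobically at 37°C, with plates and medium reduced overnight and seals that vent gas. Without a chamber, use gassed Hungate tubes.

Harvest the time-zero plate immediately after inoculation. At each harvest, check pH, spin and freeze the supernatants. Deproteinize as the kits direct, and measure both D- and L-lactate. Subtract each formula's own time-zero value, then the change in the water digest. Acids from a formula may survive dialysis and look like production, and the water digest cannot correct for them. Your uninoculated wells will show whether any came through. Lactate can rise and then be consumed, so report starting concentrations and net changes at both times. Rehearse with one stool this week to find your kit dilutions, and reduce the digest if pH falls below about 5.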